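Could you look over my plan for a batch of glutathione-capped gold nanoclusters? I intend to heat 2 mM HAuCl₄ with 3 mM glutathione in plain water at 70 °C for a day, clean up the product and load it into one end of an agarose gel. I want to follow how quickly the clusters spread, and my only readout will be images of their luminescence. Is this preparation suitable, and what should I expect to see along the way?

Your preparation is suitable. The time to change it is when the clusters must give a sensitive catalytic signal with tetramethylbenzidine and peroxide. Your mixture will sit at about pH 2, and clusters grown there are roughly 30 times slower in that reaction than ones grown at pH 10. You will locate yours by the light they emit, so catalytic speed never enters the measurement.

1. For each millilitre, mix 100 µL of 20 mM HAuCl₄ with 750 µL of water and 150 µL of 20 mM glutathione.
2. Cap the tube tightly and shake it at 500 rpm and 70 °C for 24 hours. Expect a clear, pale yellow liquid that glows orange under ultraviolet light. A red or purple liquid points to larger gold particles, and is a reason to remake the batch.
3. Wash the product into Dulbecco's phosphate-buffered saline with three 15-minute spins at 5,000 × g on 10 kDa filters. Pass it through a 0.22 µm filter.
4. Record excitation and emission spectra so that you can choose imaging filters. The emission should be a broad band in the region of 600 nm.
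5. Image a dilution series cast in agarose, along with a cluster-free gel. Choose a loading and an exposure at which brightness is proportional to concentration and no pixels saturate.
6. Load the experimental gel, cover it against drying and hold its temperature steady. Take images at intervals with the same settings.
7. Subtract the background and plot brightness against distance. For simple diffusion, expect the profile to widen with the square root of time, so that spreading twice as far takes about four times as long.

None of these steps depends on how well the clusters oxidise a substrate. Go ahead with the plain-water synthesis as you planned it.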